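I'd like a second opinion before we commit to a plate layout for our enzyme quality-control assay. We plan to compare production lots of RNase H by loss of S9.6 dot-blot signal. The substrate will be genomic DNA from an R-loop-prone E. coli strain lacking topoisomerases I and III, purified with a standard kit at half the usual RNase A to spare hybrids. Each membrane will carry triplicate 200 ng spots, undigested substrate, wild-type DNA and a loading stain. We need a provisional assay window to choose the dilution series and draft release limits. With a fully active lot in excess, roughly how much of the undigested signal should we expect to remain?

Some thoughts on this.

The usual expectation is that excess RNase H removes nearly all S9.6 signal. That holds only if the signal comes from RNA:DNA hybrids. S9.6 also binds double-stranded RNA, which RNase H does not digest, so the floor depends on what accompanies the DNA through purification.

Bacterial lysates contain abundant structured RNA, along with duplexes from antisense transcription. RNase A attacks duplex RNA poorly at higher salt, genomic kits can carry RNA through, and halving the enzyme makes survival more likely. Abnormal transcription in the topoisomerase mutant could add further duplex RNA. Meanwhile, some genuine R-loops may collapse when extraction releases supercoiling, reducing the digestible share of the signal.

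The planned controls would not resolve this. Wild-type DNA may contain less of both hybrids and duplex RNA, so a bright mutant spot does not establish which is being detected. The loading stain and triplicates address spotting variation, which is the smaller problem. Direct antibody binding to ordinary double-stranded DNA should also be minor at 200 ng. Duplex RNA is thus the risk that survives: a fully active lot could look weak, while a lot contaminated with other ribonucleases could look better.

A substantial plateau is the safer expectation. For planning, allow for roughly half of the undigested signal to remain, and possibly most of it. That figure is a loose judgment, since the RNA content of this preparation is unknown, but confidence in a near-zero floor would be misplaced.

Before fixing the dilution series or release limits, run one pilot with excess reference RNase H, RNase III, both and neither, using magnesium buffer. If RNase III removes the resistant signal, pretreat and repurify the bulk substrate, then set the window from its measured floor.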